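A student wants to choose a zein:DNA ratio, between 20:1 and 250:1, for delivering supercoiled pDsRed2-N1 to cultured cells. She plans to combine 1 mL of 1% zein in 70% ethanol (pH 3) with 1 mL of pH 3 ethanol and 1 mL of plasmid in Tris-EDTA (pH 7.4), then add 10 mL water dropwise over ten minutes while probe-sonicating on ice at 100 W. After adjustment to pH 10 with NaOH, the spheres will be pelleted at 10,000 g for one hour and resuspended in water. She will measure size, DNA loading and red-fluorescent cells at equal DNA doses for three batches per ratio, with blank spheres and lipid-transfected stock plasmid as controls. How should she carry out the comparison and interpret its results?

She should change the preparation before comparing ratios, because ten minutes of probe sonication at 100 W will probably fragment most of the plasmid. She should add the water with stirring instead, confirm on an agarose gel that DNA extracted from the spheres is still supercoiled, and then choose the ratio giving the most red cells at equal DNA dose with acceptable size and viability.

The acid and alkali might look like the threats, but they are mild here. Depurination is slow during minutes at pH 3 on ice, and the Tris-EDTA raises that pH somewhat. A pH of 10 is well below the roughly 12 needed to denature DNA, and ordinary mixing does little to a plasmid of about 4.7 kb.

Cavitation is much harsher. Probe sonication is a standard way to shear DNA to a few hundred base pairs, and ice only limits the heating. The plasmid is exposed from the start, before the spheres have fully formed, and a break within the expression cassette inactivates that copy.

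Her planned measurements would hide the cause. Fragments still register as loaded DNA, particle sizes could look normal, and the lipid control would work because its plasmid was never sonicated. She would probably see few red cells at every ratio, and any differences could reflect protection from shearing as much as delivery. Lipid-transfecting DNA recovered from the spheres would confirm that the gentler method preserves its activity.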